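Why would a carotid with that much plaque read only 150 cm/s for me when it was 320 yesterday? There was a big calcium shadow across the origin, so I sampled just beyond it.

Most likely you missed the jet. The tightest point is probably under the shadow, and velocity falls quickly downstream, so 150 cm/s can't exclude a severe stenosis.

Try posterolateral and anterior windows to get around the calcium, or a lower frequency curvilinear probe. Raise the colour scale and walk the gate through the brightest aliasing, keeping the angle at 60 degrees or less, aligned with the jet. Turbulence beyond the shadow or a delayed distal upstroke supports a tight lesion.

Check yesterday's images for window and angle too, since an overestimated angle inflates velocity. If the lumen now looks threadlike, consider near occlusion and get same day review, immediately if there are new neurological symptoms.

If the origin stays hidden, report it as ungradable today, quote yesterday's 320 and recommend CTA.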